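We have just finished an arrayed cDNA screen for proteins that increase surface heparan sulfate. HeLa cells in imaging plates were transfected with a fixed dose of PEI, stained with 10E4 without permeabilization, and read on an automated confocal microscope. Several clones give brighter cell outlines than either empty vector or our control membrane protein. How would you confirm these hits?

Retest the hits and both controls with PEI and Lipofectamine side by side, adding untreated wells. Verify that Lipofectamine with empty vector leaves staining unchanged and that each hit reaches similar surface expression with both reagents.

PEI drives heparan sulfate proteoglycans into cells. Fixing its dose does not cancel this, because a protein that slows the loss looks brighter than depleted controls.

Accept hits that exceed their controls and untreated cells with both reagents. Label those that only move PEI wells back toward untreated brightness as PEI-dependent, since they may simply protect against loss.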